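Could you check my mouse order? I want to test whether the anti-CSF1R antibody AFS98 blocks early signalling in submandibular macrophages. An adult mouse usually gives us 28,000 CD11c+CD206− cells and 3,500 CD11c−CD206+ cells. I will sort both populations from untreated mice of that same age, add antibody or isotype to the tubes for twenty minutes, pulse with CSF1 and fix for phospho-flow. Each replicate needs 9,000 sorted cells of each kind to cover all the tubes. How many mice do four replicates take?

Most people would divide the cells required by the usual yield and add a margin, and that is correct here.

Untreated yields become unreliable when mice receive AFS98 before harvest. The CD11c+ population then falls markedly, while CD206+ cells range from relatively spared to heavily depleted in different labs. Anyone dosing animals has to check both counts in a pilot. Your antibody first meets the cells after sorting, so it cannot change how many you collect.

Go ahead with your existing figures. A safety factor of 1.5 raises the target to 13,500 cells of each population. For CD11c+ cells, 13,500 ÷ 28,000 rounds up to one mouse. For CD206+ cells, 13,500 ÷ 3,500 rounds up to four. Both come from the same glands, so take the larger number and pool four mice per replicate. Order sixteen for four independent pools.

Keep the digestion and gates that gave you those yields, and split each pool between antibody and isotype tubes so that your comparisons are paired.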